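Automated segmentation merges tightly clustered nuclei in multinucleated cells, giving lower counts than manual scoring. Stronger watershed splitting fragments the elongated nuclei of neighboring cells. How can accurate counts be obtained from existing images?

I'd replace the watershed with a learned nuclear segmenter, starting with StarDist's pretrained fluorescence model in Fiji or QuPath. It separates crowded, roughly oval nuclei well, whereas a single watershed setting rarely suits both clustered and elongated ones. Cellpose is the better alternative if the elongated nuclei are curved or irregular.

Run it on the raw nuclear channel with percentile normalization. If nuclei are fragmented, try downscaling the image, since their size needs to resemble the training data. If clustered nuclei are missed, lower the probability threshold slightly and allow more overlap. Should errors persist, correct the masks in 10 to 20 representative crops containing both nuclear types and fine-tune the model. If you have z-stacks, segment in 3D, because projections merge nuclei at different depths.

To keep your existing pipeline, use two passes. Segment conservatively, identify clumps by large area and low solidity, and apply strong splitting only to those objects. Single elongated nuclei generally have smooth, convex outlines and will be left alone. With either approach, assign nuclei to cells using a membrane or cytoplasmic mask so that close neighbors aren't counted as one multinucleated cell.

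For clusters that remain inseparable, divide background-subtracted integrated DNA intensity by the median for single nuclei in the same image. This is only an estimate, and requires unsaturated pixels and similar DNA content per nucleus. Otherwise, count the flagged clusters manually or report bins such as 3 to 5, 6 to 10 and more than 10.

Validate against blinded manual counts on 50 to 100 cells not used for tuning, covering every condition. Plot the error against nuclei per cell, because undercounting that worsens in larger cells can hide a real difference in fusion. Once agreement approaches that between two human scorers, fix the settings and run the whole set.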